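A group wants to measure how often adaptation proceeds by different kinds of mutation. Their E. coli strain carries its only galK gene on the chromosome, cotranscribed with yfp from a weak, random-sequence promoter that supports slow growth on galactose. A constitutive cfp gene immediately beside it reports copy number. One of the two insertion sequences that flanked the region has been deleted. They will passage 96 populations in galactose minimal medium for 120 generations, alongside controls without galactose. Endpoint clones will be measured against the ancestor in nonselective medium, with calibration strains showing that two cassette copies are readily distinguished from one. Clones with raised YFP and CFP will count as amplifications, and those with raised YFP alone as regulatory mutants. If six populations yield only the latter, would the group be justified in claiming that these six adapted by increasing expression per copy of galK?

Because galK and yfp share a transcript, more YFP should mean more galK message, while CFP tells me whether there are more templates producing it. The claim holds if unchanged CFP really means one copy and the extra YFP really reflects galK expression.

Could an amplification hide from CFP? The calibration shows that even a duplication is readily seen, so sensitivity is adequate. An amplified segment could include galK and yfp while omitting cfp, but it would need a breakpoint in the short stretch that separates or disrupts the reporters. Such a breakpoint should be rare, but is it rarer than the alternative? A particular substitution arises roughly once in ten billion divisions, and only a few may strengthen this promoter enough. Duplications are generally commoner by several orders of magnitude, so even a small fraction of them could compete. Deleting one insertion sequence removes the easy route that copies the whole region, while leaving duplications whose ends fall elsewhere. Galactose then rewards extra galK whether or not cfp comes along, and once two copies exist, recombination between them can quickly add more.

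The resulting clone would have raised YFP and ancestral CFP with no change in expression per copy. The calibration strains carry whole cassettes, so they say nothing about this case. I cannot tell how often it happens here, but it could account for some or all of six populations in 96.

The claim is therefore not justified by fluorescence alone. I would have the group measure galK in these clones by qPCR against a distant single-copy locus, relative to the ancestor, keeping unselected growth brief because amplifications collapse. They can claim increased expression per copy only where the rise in YFP clearly exceeds any rise in dosage.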